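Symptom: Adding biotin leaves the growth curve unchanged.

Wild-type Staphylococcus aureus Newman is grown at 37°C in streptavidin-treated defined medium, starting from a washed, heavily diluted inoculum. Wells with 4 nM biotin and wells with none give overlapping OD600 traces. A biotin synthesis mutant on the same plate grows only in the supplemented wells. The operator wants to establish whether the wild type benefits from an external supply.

Likely cause: The incubation temperature may be hiding a benefit. At its optimum, the wild type can make enough biotin to keep pace. The mutant's behaviour shows that depletion and supplementation both worked, so further washing or starvation is unlikely to help.

Remedy:

1. Repeat the assay at 30°C, where unsupplemented cells may take about half as long again to double. If capacity allows, also run both treatments at 37°C and at a higher temperature.
2. Keep the same medium and controls, and inoculate at OD600 0.0001.
3. Record every 15 minutes for about 40 hours. Adjust this for the slower culture using lag + doubling time × log2(target OD/starting OD).
4. Subtract the blanks and regress ln(OD) on time within the exponential phase. Divide ln2 by the slope to obtain the doubling time.

Verification: Laboratories differ in what they find, so check the response with independent cultures of your own strain. Label every value with its temperature and medium. Record the original result as "no detectable benefit at 37°C in this medium".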